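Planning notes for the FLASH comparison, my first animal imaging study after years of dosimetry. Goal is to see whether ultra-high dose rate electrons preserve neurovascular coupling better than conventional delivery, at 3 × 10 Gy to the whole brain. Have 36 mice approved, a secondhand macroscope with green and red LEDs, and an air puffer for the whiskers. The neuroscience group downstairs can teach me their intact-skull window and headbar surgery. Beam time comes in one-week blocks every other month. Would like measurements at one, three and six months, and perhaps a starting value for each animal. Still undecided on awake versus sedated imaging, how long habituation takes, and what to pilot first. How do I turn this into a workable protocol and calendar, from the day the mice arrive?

I'll build the calendar around beam week and irradiate before fitting windows. Around 30 Gy of fractionated X-rays can degrade implanted acrylic and cement windows, mimicking a weaker response that neither baselines nor shams control for. Whether electrons or glass behave similarly is uncertain, so I'll forgo the starting value.

I'll image awake, since anesthetics alter neurovascular coupling. Six animals go to a pilot, leaving ten each for sham, conventional and FLASH.

- In weeks 1 and 2, mice arrive at about eight weeks old, acclimatize and get used to handling.
- In week 3, I randomize by weight, mixing groups within cages, and irradiate on Monday, Wednesday and Friday.
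- Early in week 5, scalp and weight permitting, I fit windows and headbars in all groups, then allow two weeks of recovery.
- In weeks 7 and 8, I build head fixation from 5 to 40 minutes daily, adding rewards and puffs.
- At the end of weeks 8, 16 and 29, I image, collecting brains after the last session.

The pilot uses the preceding beam block, after surgical practice on cadavers. It needs to show good healing at this surgical interval, repeatable responses, clear windows and tolerable weight loss, with the mouth and eyes shielded. Keeping those mice gives early warning of window aging. Splitting the main study across two blocks, each containing all groups, keeps surgery manageable.

Before irradiating, I'll put film in a phantom and test both dose rates. Anesthesia and carrier gas must match across groups, preferably using air, because extra oxygen can reduce FLASH sparing.

If variation between mice makes baselines indispensable, I must first show in living mice that windows stay as clear as those of shams throughout follow-up at both dose rates. The phantom should then wear the complete implant, with the headbar made of PEEK or outside the field, because metal perturbs electrons.

For imaging, I'll start with alternating green and red frames at 10 Hz or more per color, and 30 trials of 5-second puffs at 3 to 5 Hz, spaced 30 to 40 seconds apart and aimed away from the eye. The primary endpoint is the six-month total hemoglobin response in barrel cortex, compared between groups at matched animal and window ages. Reflectance cannot separate weaker neural activity from weaker coupling, so I'll add terminal evoked potentials.

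If the pilot mice won't settle, my fallback is dexmedetomidine sedation for every session.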